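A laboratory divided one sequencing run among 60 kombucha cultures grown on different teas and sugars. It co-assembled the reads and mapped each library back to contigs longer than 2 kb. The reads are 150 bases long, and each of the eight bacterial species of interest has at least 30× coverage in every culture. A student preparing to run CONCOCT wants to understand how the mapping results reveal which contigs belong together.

The minimum of 30× per culture decides the analysis, as the counting statistics show.

1. Random sampling makes the count x_ij for contig i in culture j roughly Poisson, with mean μ = coverage × contig length / read length.
2. Conditioning on the contig's total cancels length and shared biases. This leaves a multinomial with proportions a_kj characteristic of its genome k.
3. With mixing weights π_k, Bayes' rule gives memberships q_ik ∝ π_k ∏_j a_kj^x_ij.
4. For large μ, log counts are approximately Gaussian, with standard deviation 1/√μ. This supports CONCOCT's Gaussian clustering of log profiles.

Near zero coverage, noise and pseudocounts spoil step 4. Budgets spread to 1–2× per sample therefore favor fitting step 3 directly, or sequencing fewer samples more deeply.

Here μ is at least 30 × 2,000 / 150 = 400, giving at most about 5% sampling noise. Run CONCOCT normally, with 60 separate coverage columns. Evidence on where accuracy starts falling is mixed, so verify completeness and contamination with single-copy genes.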